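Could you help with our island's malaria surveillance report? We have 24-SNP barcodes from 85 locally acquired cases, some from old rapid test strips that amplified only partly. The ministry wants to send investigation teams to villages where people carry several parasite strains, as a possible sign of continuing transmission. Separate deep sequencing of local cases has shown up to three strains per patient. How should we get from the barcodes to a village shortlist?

Barcodes become heterozygous when co-infecting strains differ, while poor amplification leaves blanks. Even so, given a generous ceiling, THE REAL McCOIL's categorical method can assign many strains to a single-strain barcode with no heterozygous calls, especially one full of blanks or minor alleles. That could misdirect your teams.

Set maxCOI to three, following your sequencing, and M0 to three or less. As this advice derives from simulations, rebuild the shortlist under higher ceilings too. Accept larger counts only where heterozygosity supports them, and disregard villages that appear solely because homozygous samples jumped.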